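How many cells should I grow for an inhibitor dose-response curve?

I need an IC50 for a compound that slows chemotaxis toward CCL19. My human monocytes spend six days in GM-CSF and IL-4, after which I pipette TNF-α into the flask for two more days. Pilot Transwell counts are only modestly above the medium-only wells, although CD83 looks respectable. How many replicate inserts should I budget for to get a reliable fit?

Improve the signal before choosing a replicate number. The IL-4 still in your flask suppresses TNF-α-induced CCR7 and can increase background movement, narrowing your assay window even when CD83 looks fine. More inserts cannot widen it.

Pellet the immature cells, including floaters, and wash two or three times in plenty of plain RPMI, since even 1 ng/mL IL-4 inhibits. Mature for 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α only. Repeat the pilot, subtract matched medium-only counts, and size the experiment from that signal and variance.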